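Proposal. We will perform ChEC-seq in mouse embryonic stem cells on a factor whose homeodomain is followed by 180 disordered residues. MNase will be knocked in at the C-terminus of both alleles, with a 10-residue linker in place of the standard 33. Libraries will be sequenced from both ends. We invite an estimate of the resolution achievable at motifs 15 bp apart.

Review. The design shortens one flexible segment that lies in series with a much longer one. An attached enzyme roams on their combined length, so editing the minor part probably changes little.

Counting the native tail, the tether here falls from 213 residues to 190. I would expect about the usual peak width, and merged peaks could be mistaken for a single bound site. This is a prediction for mouse cells, although yeast Abf1 and Reb1 also gain no sharpness from a short linker.

The authors should not promise resolution from shortening, which with yeast Rap1 even eliminates detectable cutting. They should retain the 33-residue linker and test the short one only in parallel, comparing oriented profiles at isolated motifs. For a different pattern, they should consider N-terminal tagging, and assign neighbouring sites by mutating each motif.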